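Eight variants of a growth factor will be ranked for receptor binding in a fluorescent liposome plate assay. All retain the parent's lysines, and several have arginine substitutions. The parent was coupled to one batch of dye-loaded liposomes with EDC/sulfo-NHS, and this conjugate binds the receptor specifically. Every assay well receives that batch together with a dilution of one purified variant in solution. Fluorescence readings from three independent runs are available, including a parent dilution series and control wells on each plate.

Coupling chemistry can distort a ranking when each variant is separately attached through its amines, since substitutions may change loading or orientation even with identical lysines. Here the variants are never coupled. They compete in solution against the same validated conjugate, so any peculiarity of its attachment is shared by all wells. Standard competition analysis is appropriate, and no retagging is needed.

1. Check each plate for a clear separation between receptor wells without competitor and wells coated only with blocker. Exclude plates that lack it.
2. Convert each reading to percent binding as 100 × (F − B)/(F0 − B), where F is the reading, B is the mean blocker-only signal, and F0 is the mean signal without competitor on that plate.
3. Average technical replicates, keeping the three runs separate.
4. Fit each series to Y = bottom + (top − bottom)/(1 + (C/IC50)^h), where C is the molar competitor concentration and h is the slope factor.
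5. Inspect residuals and plateaus. If a variant never reaches half inhibition, report its IC50 as greater than the highest concentration tested rather than extrapolating.
6. Divide each variant's IC50 by the parent's from the same plate. A ratio above one indicates weaker competition.
7. Average the log ratios across runs, calculate 95% confidence intervals using the t distribution, and transform back to fold changes.
8. Rank the variants by fold change, leaving the order unresolved where differences are within experimental uncertainty. For unexpectedly weak competitors, verify the stock concentration and check for aggregation.

The report will describe relative competitive potency. The liposomes bind through many contacts, so the IC50 values depend on assay conditions and will not be presented as dissociation constants. A reproducible shift toward higher concentrations can be read as reduced receptor binding by that variant preparation.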